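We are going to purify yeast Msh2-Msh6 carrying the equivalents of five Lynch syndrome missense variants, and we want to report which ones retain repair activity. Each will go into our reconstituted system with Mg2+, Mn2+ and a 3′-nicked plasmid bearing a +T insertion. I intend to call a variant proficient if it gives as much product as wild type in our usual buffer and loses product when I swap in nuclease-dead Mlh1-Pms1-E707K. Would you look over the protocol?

Compare each variant with wild type at both 100 and 140 mM total KCl, in repair and in nicking, before calling it proficient. Yeast Msh2-Msh6-S1036P meets both of your criteria at 100 mM. At 140 mM, however, it activates Mlh1-Pms1 very poorly and its repair declines, although wild-type repair is undiminished. Your E707K swap shows that repair uses the endonuclease, but it leaves this weakness hidden.

First, account for all the KCl. For example, 2 µL of protein stored in 200 mM KCl adds 20 mM to a 20 µL reaction. Add up every stock and dilution, and adjust the buffer so that variant and wild-type tubes reach identical totals.

Second, set up repair reactions side by side at the two totals. At each, include a tube with no Mlh1-Pms1 to define background.

Third, measure nicking directly on a denaturing gel with a Southern blot, again at both totals. The salt matters more than the readout, since S1036P also activates nicking at 100 mM.

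Fourth, check wild type before interpreting anything. If it loses activity at 140 mM in your hands, repeat at something in between, such as 120 mM.

This masking rests on one yeast mutant, and whether it applies to your variants or their human counterparts remains to be seen. The paired reactions will answer that for your five yeast proteins. Keep clinical language out of the result, because a pass does not prove function in cells. Msh2-Msh6-G1142D repairs fully at 100 mM and activates nicking well at 140 mM, yet it cannot form sliding clamps and is repair-defective in vivo.

Report a variant that fails throughout as defective, and one that drops only at 140 mM, while wild type holds, as salt-sensitive. For one that matches throughout, write "proficient in repair and nicking in vitro at 100 and 140 mM total KCl."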